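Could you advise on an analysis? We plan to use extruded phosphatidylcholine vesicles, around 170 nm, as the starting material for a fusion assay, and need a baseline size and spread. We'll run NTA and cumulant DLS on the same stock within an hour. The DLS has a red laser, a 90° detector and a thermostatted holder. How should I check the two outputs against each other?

Ageing between measurements is the usual concern, but an hour is little time for these vesicles to change.

The difficulty is that your instruments weight one population differently, which invites translating one result into the other's terms. A translation that discounts both ends of a range also shrinks its apparent spread. For you, that would be the thin-shell conversion of NTA counts to intensity, whose weight crests near 225 nm and reaches zero near 350 nm. Probably for this reason, it typically gives a relative variance about 40% under the DLS polydispersity index (PDI). Your starting material would look misleadingly uniform, with no better match between the means.

Keep NTA in number weighting. Fit it by iterative maximum likelihood from a flat starting distribution, stopping when chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%. Set its mean against the cumulant diameter, and its variance over squared mean against PDI. Usually the NTA mean is 0–20% lower and the widths agree within 0.05. Record both labelled pairs as your baseline.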